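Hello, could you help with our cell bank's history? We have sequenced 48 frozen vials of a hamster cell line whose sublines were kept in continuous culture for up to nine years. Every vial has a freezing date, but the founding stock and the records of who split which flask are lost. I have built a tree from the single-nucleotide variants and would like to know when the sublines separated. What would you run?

The usual choice is root-to-tip rooting, through TreeTime or rtt before node.dating, but that regression counts shared mutations repeatedly and can put your founder on the wrong branch. Even clocklike data then fail model checks perhaps two to four times in ten, which seldom happens when the root is right.

Instead, let BactDating, treedater or LSD find the root while fitting the dates. Express branches as substitution counts, then call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. The advantage isn't established for cell lines, so compare root placements and run DiagnoDating before relying on the split dates.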